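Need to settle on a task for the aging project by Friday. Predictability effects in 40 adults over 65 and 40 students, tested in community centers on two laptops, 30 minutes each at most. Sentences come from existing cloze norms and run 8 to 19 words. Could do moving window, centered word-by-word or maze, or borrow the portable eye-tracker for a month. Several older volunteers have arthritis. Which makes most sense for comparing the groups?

I'd use self-paced, centered word-by-word reading. It runs on both laptops, needs only one key, and lets you use large type. With a moving window, your longer sentences would wrap, and the dashes would reveal sentence length, which may lead people to spend less time per word in long sentences, perhaps differently in the two groups.

1. Check where the targets fall. Cloze norms usually put them last, where predictability gets mixed with sentence wrap-up, which itself changes with age. Adding three or four words afterward leaves the cloze values intact.

2. Aim for 60 experimental sentences per person, 30 per condition in counterbalanced lists, plus 20 fillers and six practice trials. Match target length, frequency and position across conditions, as well as total sentence length, and ask a yes/no question after a third of the trials.

3. Use roughly 28-point type and identical light-touch buttons, pressed with whichever hand is comfortable. That's over 1,000 presses, so offer breaks every 20 sentences and pilot with a few volunteers who have arthritis, aiming for 20 minutes.

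4. Add a short vocabulary test, remind people to bring reading glasses, and test students in similar surroundings.

5. Analyze the target and next two words with a mixed model, testing age by predictability on log times, since general slowing alone inflates effects in milliseconds. Trim within participants, because a tight common cutoff removes more older adults' data. Forty per group may miss a small interaction, so simulate power first.

The eye-tracker is better if your question concerns skipping or rereading, but 80 sessions in a month is tight, and bifocals and cataracts complicate calibration. Maze gives larger, more localized effects, but making a choice at every word adds decision and motor demands that differ by age. If pressing proves painful in the pilot, present short phrases to everyone.

If your norms came from students, have about 25 other older adults complete the frames. Otherwise, a smaller effect could just mean they expected different words.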